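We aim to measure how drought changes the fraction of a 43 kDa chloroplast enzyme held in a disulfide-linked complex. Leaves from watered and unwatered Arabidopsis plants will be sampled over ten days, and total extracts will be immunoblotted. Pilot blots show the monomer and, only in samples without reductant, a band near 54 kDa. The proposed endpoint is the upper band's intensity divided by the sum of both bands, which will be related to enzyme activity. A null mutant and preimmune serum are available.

The endpoint is meaningful only if the upper band contains the enzyme, so we will settle that before any densitometry. The Rubisco large subunit (RbcL) runs at this position and can give increased nonspecific signal when unreduced. Because drought can alter Rubisco content, such background could produce a convincing trend unrelated to enzyme oxidation. The effect rests on limited evidence and its size is unknown, so we will test it directly and apply no assumed correction.

1. We will extract leaves in acid, alkylate thiols and divide each extract into reduced and unreduced portions. This preserves the redox state but does not establish band identity.
2. We will align each blot with its own total protein stain. An upper band matching RbcL in position and outline will be presumed to be background.
3. We will run unreduced null mutant extracts beside wild type under both watering regimes, with comparable RbcL loading. This comparison will carry the most weight. Persistence in the mutant will mark the signal as off-target. Preimmune serum and secondary antibody alone will provide supporting checks.
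4. We will ask whether the monomer weakens when the upper band appears. An unchanged monomer will favor background, allowing for unequal transfer and detection.
5. We will calculate the proposed fraction only if the band is shown to contain the enzyme. If a real complex seems to overlap background, we will deplete Rubisco and repeat the controls first.
6. Otherwise, we will drop this endpoint and report the band as possible RbcL signal. We will inspect sensitive, uncropped images for other linked species and for a faster monomer that disappears on reduction. Such a monomer could provide a replacement endpoint if a variant lacking the cysteines fails to shift.

Total enzyme abundance, needed to interpret activity, will be measured on reducing gels, which give sharper bands and less background.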